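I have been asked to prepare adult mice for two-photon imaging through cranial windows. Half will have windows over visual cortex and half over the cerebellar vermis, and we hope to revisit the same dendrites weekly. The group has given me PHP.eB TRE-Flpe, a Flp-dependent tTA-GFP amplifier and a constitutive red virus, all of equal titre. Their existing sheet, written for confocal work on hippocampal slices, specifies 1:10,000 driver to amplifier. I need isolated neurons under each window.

Changing microscopes does nothing to the switch inside the cell. Leaky Flpe still has to recombine an amplifier, and how readily that happens depends on the neuron. If I follow the hippocampal sheet, I could spend weeks implanting windows over infected cells with no GFP.

So I need two starting ratios: about 1:300 for cortex and 1:30 for Purkinje cells. I will mix 3 µl of amplifier, 1 µl of twofold-diluted red virus and 1 µl of driver, diluted 100-fold for cortex or tenfold for cerebellum. The cerebellar figure is only lightly supported, so I will bracket it, and the cortical one too, about threefold each way in replicate mice.

Only the driver changes. Diluting everything would cut genomes per cell, and activation falls nonlinearly with those.

Three weeks after 250 nl injections, I will count green among red target cells and pick ratios giving separate arbors slightly off centre. Bright red alone means more driver, and faint red means checking delivery. During repeated imaging I must also watch for toxicity from sustained tTA and Flpe.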